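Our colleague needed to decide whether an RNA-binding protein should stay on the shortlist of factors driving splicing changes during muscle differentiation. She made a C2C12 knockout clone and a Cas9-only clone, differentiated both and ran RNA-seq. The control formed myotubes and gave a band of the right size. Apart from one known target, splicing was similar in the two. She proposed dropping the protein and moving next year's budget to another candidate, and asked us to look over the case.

The decision depends on something she has not measured, which is how the control's protein level compares with parental C2C12. Neither a band nor myotube formation settles this, since a selected clone can keep both with much reduced expression. At a tenth of the parental level, a linear splicing effect would shrink to a tenth, and a threshold effect could vanish. Her one hit might simply be the target that needs the least protein.

We recommend the following work, with the budget decision waiting at least for the first item.

1. Differentiate the parent, several control clones and the knockout in parallel. Quantify the protein on a single membrane against stepwise dilutions of parental lysate, with a loading control and myogenin to check induction.

2. Repeat the splicing comparison with controls near the parental level and with the parent itself. If the old control is low, its data can still nominate sensitive targets where coverage is comparable, but cannot eliminate any.

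3. Express each event as spliced/(spliced + unspliced), or as an inclusion fraction for alternative exons, so that changing transcript abundance is not mistaken for regulation.

4. Confirm several recognised targets by RT-PCR, going beyond the one that responded.

5. Re-express the protein in the knockout over a range that reaches the parental amount. Should the parent differ from both clones, this tests whether dosage is responsible. Add acute depletion in parental cells, or a minigene titration, because the clones have had weeks to adapt.

6. Drop the candidate if a control with parental expression still shows little difference at the events of interest, known targets respond and acute depletion agrees. While the control is low or unmeasured, record that the clones were largely alike and that a role at normal expression is still possible.

Her conclusion may yet hold. Weakly expressing controls have been described in only one cell line, for unknown reasons, and were not shown to be why a splicing effect was missed. Other factors might also be compensating. One blot is nevertheless a small cost before redirecting a year's work.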